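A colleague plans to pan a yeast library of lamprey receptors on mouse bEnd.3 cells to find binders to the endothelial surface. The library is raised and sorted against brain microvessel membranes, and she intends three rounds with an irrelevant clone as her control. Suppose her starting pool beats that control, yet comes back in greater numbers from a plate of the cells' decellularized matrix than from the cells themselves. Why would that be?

Such pools can start with roughly threefold higher recovery on matrix, which her control on cells cannot reveal. The cause is unsettled: matrix may accompany the membrane preparation, or leftover dextran sulfate, DNA or debris on the plate may trap sticky clones.

Depleting on matrix before panning can leave cells favored more than tenfold within three rounds, although cell selection alone might account for much of that. She should rock the yeast on decellularized bEnd.3 matrix for two hours at 4°C, transfer the unbound yeast straight to cells, and record both recoveries, in every round from the first.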